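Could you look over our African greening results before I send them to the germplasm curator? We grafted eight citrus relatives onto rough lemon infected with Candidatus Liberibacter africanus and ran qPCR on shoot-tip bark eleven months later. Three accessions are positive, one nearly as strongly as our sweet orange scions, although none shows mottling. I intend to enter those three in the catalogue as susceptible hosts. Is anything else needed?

Hold those entries. With the related Asian species, scions on infected rootstocks can have strongly positive tips yet negative leaves and noninfectious budwood, probably because stems receive bacteria from below. That is unconfirmed for your organism, so check it alongside sweet orange controls.

Sample midribs and flush repeatedly. Graft tip budwood onto healthy sweet orange and assay recipient leaves at 12 and 24 months. Finish by pruning to 5 cm above the union and testing new leaves 30 days later. Enter "susceptible" only for reproducible leaf infection or transmission resembling the controls.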